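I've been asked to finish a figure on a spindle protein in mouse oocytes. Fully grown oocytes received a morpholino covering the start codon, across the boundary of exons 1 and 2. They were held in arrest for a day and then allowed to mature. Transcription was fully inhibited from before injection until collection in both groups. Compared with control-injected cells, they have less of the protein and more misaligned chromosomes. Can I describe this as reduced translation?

The target's position makes me pause. Where a gene is being transcribed, an oligo bridging two exons can leave the intron in place, even with just 12 or so consecutive bases available for pairing. One lying within an internal exon can get that exon skipped, start codon or not. In such cells I would want RT-PCR for both products before naming a mechanism.

But both effects need pre-mRNA, and these oocytes were making none while the morpholino was present. Their message is maternal stock, spliced during oocyte growth. Binding cannot put an intron back or take an exon out of it. The ordinary interpretation holds, and I don't need a splicing assay for this figure.

I'll normalise the protein signal to a loading control, compare equal numbers of oocytes, and score chromosome alignment blind. I'll also ask for the usual non-overlapping morpholino to check that the chromosome defect belongs to this gene. The legend will describe the treatment as inhibiting translation of the stored maternal mRNA.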